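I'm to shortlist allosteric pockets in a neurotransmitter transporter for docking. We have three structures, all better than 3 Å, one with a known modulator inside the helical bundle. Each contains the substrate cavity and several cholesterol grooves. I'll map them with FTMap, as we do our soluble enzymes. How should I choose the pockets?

Whatever pass mark I borrow will have been set on a different class of target. Such marks fail real examples that differ from the originals, and nobody examines the failures. In crude algal lipid droplet preparations, demanding enrichment can exclude a true coat protein, possibly because contaminants dilute its share.

My borrowed mark would be 16 probe clusters. The substrate cavity and grooves could draw probes away from a real pocket, which I would then never dock.

For transporters that is a suspicion, but in GPCRs the threshold does fail. Potent ligands bind interior allosteric hot spots with only 7 to 13 clusters, probably in part because sites compete for probes. I'll try the GPCR remedy, keeping pockets with a top-three FTMap hot spot or a top-three FTSite site in any structure. Before rejecting one, I'll sum hot spots within about 5 Å in the same cavity and rerank. First, though, I'll remove the known modulator and see whether a shortlisted hot spot falls within 5 Å of its position. If none does, I'll widen the rank limit.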